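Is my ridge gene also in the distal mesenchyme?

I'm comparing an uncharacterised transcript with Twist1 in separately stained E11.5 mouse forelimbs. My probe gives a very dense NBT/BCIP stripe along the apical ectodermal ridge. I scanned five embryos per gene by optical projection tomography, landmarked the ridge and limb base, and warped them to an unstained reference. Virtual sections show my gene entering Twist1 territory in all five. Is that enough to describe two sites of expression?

No, because five embryos stained alike can share one mapping error. Open the raw autofluorescence volumes and look under the stripe. If the ridge is missing, the dye has concealed the structure you were aligning. The usual consequence is that ridge signal ends up inside the mesenchyme, even though intuition says it should float outward and leave a space. Neither a mean nor a median will remove this.

The most useful change is to repeat your probe with fluorescent tyramide amplification and a peroxidase-conjugated antibody. Skip glutaraldehyde for those embryos, but fix the unstained, stage-matched reference in 4% paraformaldehyde with 0.2% glutaraldehyde to brighten its anatomy. Calculate the warp from anatomy, check it, and reuse it for the probe channel.

Include a strictly ectodermal marker such as Fgf8. Its intrusion into the mesenchyme shows your residual error, for which there is no standard figure.

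Your gene could truly occupy both layers, but even improved maps cannot decide that at the boundary. Cut sections to find out. Meanwhile, label the overlap as a probable artefact.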